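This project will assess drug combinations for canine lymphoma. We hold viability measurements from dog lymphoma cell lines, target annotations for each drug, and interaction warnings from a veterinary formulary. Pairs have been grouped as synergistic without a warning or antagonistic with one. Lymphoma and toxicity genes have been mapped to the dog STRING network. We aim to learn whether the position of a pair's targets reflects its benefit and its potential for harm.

The customary analysis treats short paths to toxicity genes as danger. In human cancers, however, synergistic unflagged pairs tend to be closer to both toxicity and disease genes, so that reading penalizes promising combinations.

Our primary analysis will therefore use propagation and enrichment. On edges scoring above 400, we will iterate p ← 0.5Wp + 0.5p₀ to convergence, with W the normalized adjacency matrix and p₀ uniform over pooled targets. Sorted non-seed probabilities will be cut at the point farthest from their endpoint-to-endpoint line. Genes above it will undergo positive-tailed, preranked enrichment against separate lymphoma and toxicity sets of 5–500 genes.

Rank-sum tests on normalized scores will examine both directions. We predict greater lymphoma enrichment for synergistic pairs and greater general toxicity and liver injury enrichment for adverse pairs. Cardiac and neural toxicity sets may remain inverted and will be checked for lymphoma genes.

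These directions may not transfer to dogs, so we will verify them in our labeled pairs before scoring others. Our grouping cannot disentangle safety from synergy.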